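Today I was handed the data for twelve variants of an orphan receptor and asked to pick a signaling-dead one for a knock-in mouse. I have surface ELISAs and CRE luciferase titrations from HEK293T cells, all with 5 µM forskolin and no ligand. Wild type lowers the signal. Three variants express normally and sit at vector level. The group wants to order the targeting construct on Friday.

I need to know why those three are flat. Wild type's suppression is a net effect and could conceal some Gs activity. A mutation that merely weakens Gi might bring the two into balance, and our supposedly dead allele would still signal through both. Normal expression cannot settle that.

I'll calibrate forskolin, then titrate wild type and the candidates at roughly 0, 5 and 50 µM, dividing by vector wells with the same cells, total DNA and treatment. A balanced variant may rise without forskolin and dip when cyclase is strongly driven. That pattern rests on slim evidence, so I want the pathways separated too.

At submaximal forskolin, pertussis toxin should uncover any Gs stimulation by uncoupling Gi/o, though it spares Gz. Gαs/olf knockout cells should uncover remaining inhibition. If they barely respond to forskolin, I'll add C-terminally truncated Gαs, which supports cyclase without coupling to receptors. Both tests need known constitutive Gs and Gi controls.

I'll nominate a variant that stays flat throughout and in G-protein dissociation BRET. Even then, Gq, G12/13, ligand responses and native tissue remain untested.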